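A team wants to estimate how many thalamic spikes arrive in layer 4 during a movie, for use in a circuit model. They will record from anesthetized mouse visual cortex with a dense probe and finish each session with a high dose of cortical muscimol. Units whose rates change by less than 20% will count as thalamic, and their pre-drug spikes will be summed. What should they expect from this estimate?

Question 1. Which way will it err?

It will run low. This treatment reduces average thalamic axon firing by roughly 80%, so real inputs will be excluded.

Question 2. Is that reduction universal?

No. Labs report differing results, so measure it in your own recordings.

Question 3. Which units belong in the sum?

Select those with a slow, widespread second waveform peak that keep firing beside nearly silent neurons. Silence the thalamus while the cortex is still suppressed, and sum the pre-drug spikes of those that then stop.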